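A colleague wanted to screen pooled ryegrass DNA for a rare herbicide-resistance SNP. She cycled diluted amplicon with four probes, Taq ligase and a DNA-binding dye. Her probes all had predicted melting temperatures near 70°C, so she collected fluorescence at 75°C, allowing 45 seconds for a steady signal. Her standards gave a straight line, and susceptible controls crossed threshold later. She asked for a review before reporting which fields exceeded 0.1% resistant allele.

Most people would first check efficiency and linearity, but both can look good while background hides rare alleles. The thing to change is her 45-second read. Ligase appears to join transiently bound probes even 5–10°C above their predicted Tms, and those false products amplify. Ten extra seconds can roughly triple the detection and quantification limits.

She should use the shortest read her cycler performs reliably, trying 15 and 30 seconds, with about 6 seconds of ligation at 54°C. She should also shorten one probe on each strand to a Tm of 65–67°C, keeping the product's Tm at least 10°C above the probes'.

The evidence is narrow and the mechanism inferred, so she should compare settings using frequency standards and about 25 susceptible samples each. Fit Ct = a + b × log10(frequency), then take the susceptible samples' mean Ct, m, and standard deviation, s. The limit is 10^((m − k × s − a)/b), with k = 3 for detection and 10 for quantification. She can report against 0.1% once both limits lie below it.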